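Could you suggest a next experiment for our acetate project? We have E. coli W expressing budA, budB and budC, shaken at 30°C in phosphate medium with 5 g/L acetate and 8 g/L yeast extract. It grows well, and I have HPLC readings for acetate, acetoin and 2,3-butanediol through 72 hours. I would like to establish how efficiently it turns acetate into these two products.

Change the medium first. That much extract can supply nearly all your product. An acetate-free flask will reveal this, but subtracting it cannot make the cells convert acetate.

1. Prepare well-buffered mineral medium with trace metals, 5 g/L acetate and one dose of 0.88 g/L aspartate, which helps growth start.
2. Add, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.
3. Run your strain beside a derivative lacking ldhA and adhE, since these deletions can help even aerobically.
4. Inoculate washed cells at OD600 0.5 and keep them at 30°C.
5. Test zero, half, full and double aspartate, each with and without acetate. Keep the lowest dose that preserves net production.

Sum acetoin and butanediol, then calculate net yield as (product with acetate − product without) / acetate consumed. Expect roughly 0.25 g/L net and 0.05 g/g.

This approach lacks isotope confirmation, so check that doubling aspartate raises only the background and that production continues once aspartate is gone.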